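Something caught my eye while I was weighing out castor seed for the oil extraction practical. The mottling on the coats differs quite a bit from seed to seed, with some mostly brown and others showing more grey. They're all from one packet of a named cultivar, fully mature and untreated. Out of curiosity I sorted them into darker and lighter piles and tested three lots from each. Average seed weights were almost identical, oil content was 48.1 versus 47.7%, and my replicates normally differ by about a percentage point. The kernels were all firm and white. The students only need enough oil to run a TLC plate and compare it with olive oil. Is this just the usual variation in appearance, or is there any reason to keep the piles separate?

That's just the usual variation, so go ahead and pool them. Castor mottling varies from seed to seed even within a cultivar, and the coat is maternal tissue whose pattern tells you little about the kernel. Your 0.4 point difference is well within your replicate scatter, and firm white kernels of matching weight are what you'd expect from sound seed.

Both piles will give the same TLC result. Castor oil's main triacylglycerol runs well below olive oil's because of the hydroxyl groups on ricinoleate. About 1% oil in hexane with a little ether is plenty for spotting.

As with any castor seed, the kernels and leftover meal contain ricin and allergens, so use gloves, avoid dust, count the seeds out and back, and dispose of the residue as hazardous waste.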